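Particles lacking an envelope protein are meant to measure background sticking when engineered bacteria capture virus-like particles. Yet these blanks can stick more than the real particles would nonspecifically, probably through sugar-binding proteins, so subtracting them understates capture. Any control that generates the measured effect by another route can conceal it.

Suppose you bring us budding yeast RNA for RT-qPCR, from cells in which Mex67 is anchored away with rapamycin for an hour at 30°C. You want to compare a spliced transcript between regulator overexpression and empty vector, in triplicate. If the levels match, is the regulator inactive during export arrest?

That would be premature. Your empty vector is the blank, and its other route is decay: the nuclear exosome can degrade retained mRNA, leaving little to repress. You could dismiss a working regulator. The evidence comes from heat-sensitive mex67-5 and varies between labs, so for anchor-away it is a suspicion to test.

Please include cultures without rapamycin, and an rrp6Δ version of your strain to remove one exosome nuclease. If masking is occurring, rapamycin should lower the empty-vector signal and the deletion should raise it. In that case, measure repression in the deletion strain. Choose the harvest from a 15–120 minute pilot, after old mRNA has largely decayed but while the control's spliced RNA is well within our quantitative range.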